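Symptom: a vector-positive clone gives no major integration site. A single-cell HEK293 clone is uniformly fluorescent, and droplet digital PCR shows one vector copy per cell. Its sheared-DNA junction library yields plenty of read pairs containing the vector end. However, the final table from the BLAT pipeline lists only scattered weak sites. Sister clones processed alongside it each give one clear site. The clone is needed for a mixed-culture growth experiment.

Most people first remake the library or sequence deeper. Neither helps if the reads are being discarded after alignment. They all share one flank, so a local difference from the reference can make them fail a 95% identity filter together while sister clones pass.

Rerun the existing reads with BWA-MEM and no whole-read identity cutoff. Require the first three bases beyond the vector to match exactly, with 60 or more bases aligned. Accept reads in repeats only at high mapping quality, setting the threshold from controls, and keep ambiguous hits out of the fractions. One site should now approach 100%.

If BLAT is mandatory, compare 95%, 80% and no cutoff, lowering its internal threshold too, and inspect sites that jump. No setting is always best, and BLAT may still miss a site. Reference divergence is a likely but unproven cause, so examine the recovered alignments.

For the growth experiment, check known mixtures first and use each site's share of distinct unique molecular identifiers. Shear lengths saturate and understate large clones even after correction. Raw reads are a useful fallback, though PCR can bias them.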